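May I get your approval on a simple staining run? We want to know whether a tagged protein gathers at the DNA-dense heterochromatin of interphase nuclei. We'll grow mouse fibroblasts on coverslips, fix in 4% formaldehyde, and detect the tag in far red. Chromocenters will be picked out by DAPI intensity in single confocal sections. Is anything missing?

You're letting a dye tell you where material is concentrated, so it matters whether the structure in question stains well. One that doesn't can pass for a gap. That is probably what happens in Tetrahymena heterochromatin bodies, which are inexplicably faint with DAPI although an anti-DNA antibody stains them intensely.

That reversal isn't a property of heterochromatin in general, and your cells are mouse fibroblasts. Their chromocenters are well established as compact masses of satellite DNA that stand out brightly with DAPI, which is the standard way to find them.

Go ahead as planned. Outline the bright foci in the DAPI channel, then compare the tag's background-subtracted signal there with that in the surrounding nucleoplasm.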